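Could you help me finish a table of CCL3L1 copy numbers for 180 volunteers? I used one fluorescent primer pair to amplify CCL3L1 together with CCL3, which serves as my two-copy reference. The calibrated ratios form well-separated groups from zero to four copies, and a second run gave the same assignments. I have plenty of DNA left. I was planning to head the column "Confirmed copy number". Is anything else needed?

Yes, you need evidence from different primer sites. Your second run shows precision, but a copy with a primer-site variant can fail both times, placing its owner neatly in the group below.

Add two paralog ratio tests with non-overlapping primers and different reference loci, and run even your cleanest samples. Tabulate the signed differences, and investigate anyone consistently one lower in a single assay before averaging. Use "confirmed" where the markers agree. Until then, head the column "Copies detected by single-locus assay", keep the observed integers, and explain that two means probably two, possibly three.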